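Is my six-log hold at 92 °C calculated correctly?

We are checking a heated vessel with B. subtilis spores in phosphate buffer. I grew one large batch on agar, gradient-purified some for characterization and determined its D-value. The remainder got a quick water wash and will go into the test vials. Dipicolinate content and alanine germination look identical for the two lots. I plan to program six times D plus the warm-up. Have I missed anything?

You could end up claiming six logs while delivering fewer. Your D-value belongs to purified spores, and quickly washed ones die more slowly in wet heat, with agar-grown batches showing the larger difference. Purely as arithmetic, if the real D were 1.5 times yours, you would get 6/1.5 = 4 logs. That is not a correction factor, and no general one is established.

Your matching assays cannot settle this. Dipicolinate, germination and core water can all come through purification unchanged while heat resistance declines.

Take the quickly washed lot, plus at least one independent batch prepared the same way, and count survivors over time in your buffer at 92 °C. Start with enough spores to see a millionfold drop. Plot log10(N/N0) and read the time at −6, using 6D only if the whole stretch is linear. Program the longest time plus warm-up and a batch margin, then test it with those same spores at the vessel's coldest point.

Remeasure if your wash changes. The evidence covers few strains, mainly at 90–93 °C, so it does not establish what happens in an autoclave.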